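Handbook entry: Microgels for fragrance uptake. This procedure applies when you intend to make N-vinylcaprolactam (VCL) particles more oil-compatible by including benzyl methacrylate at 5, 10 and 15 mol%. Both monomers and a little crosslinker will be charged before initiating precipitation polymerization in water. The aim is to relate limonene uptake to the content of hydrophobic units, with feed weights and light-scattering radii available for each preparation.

Measure the composition of the highest-feed preparation before plotting uptake. Short-spacer pyrazole methacrylamides reach around twice their feed share in aqueous batch VCL microgels, and at worst exclude VCL. That behavior is not established for benzyl methacrylate, but if it carries over, you would credit the uptake to too few hydrophobic units.

1. Dialyze, dry and weigh a sample (m grams), so that free monomer and water are not counted.
2. Record proton NMR in deuterated chloroform with s moles of an internal standard. Benzyl benzoate serves only if it leaves both a standard peak and a comonomer peak free of overlap.
3. Look for poly(VCL) signals, because their absence indicates exclusion.
4. Calculate comonomer moles as n = s(I/H)/(I_standard/H_standard), since integral I divided by proton count H scales with amount.
5. Neglecting crosslinker, obtain VCL moles from the remaining mass as v = (m − 176.2n)/139.2. The comonomer fraction is n/(n + v).
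6. If this agrees with the feed, keep the recipe. Otherwise, measure all three preparations and plot uptake against those values.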